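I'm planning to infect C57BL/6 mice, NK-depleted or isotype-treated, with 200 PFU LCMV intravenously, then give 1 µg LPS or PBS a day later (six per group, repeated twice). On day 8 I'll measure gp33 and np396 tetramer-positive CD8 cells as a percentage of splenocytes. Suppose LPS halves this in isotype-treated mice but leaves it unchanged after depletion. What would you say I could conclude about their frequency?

A percentage of splenocytes depends on its denominator, so the first consideration is whether the treatments could produce this pattern by changing other cells. Removing NK cells takes away only a few percent of the spleen, and does so in both depleted groups, so it cannot account for a twofold effect. For LPS to halve the percentage by dilution, total cellularity would have to roughly double, and do so only in mice with NK cells. A single 1 µg dose given seven days earlier is unlikely to do that on top of the expansion LCMV already drives. Even then, the frequency would truly have fallen, and only a claim about absolute numbers would be affected. Counting splenocytes at harvest would support that further claim.

A second possibility is that depletion raises the response to a ceiling that hides suppression by LPS. This would require enough spare capacity to absorb a twofold loss completely. NK depletion usually has a modest effect on the CD8 response to low-dose acute LCMV, and the two PBS groups will show this directly. Similar values in those groups would leave little room for a ceiling created by depletion.

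The supported conclusion is that LPS given one day after infection roughly halves the day-8 splenic frequency of gp33- and np396-specific CD8 T cells, and that this reduction depends on NK cells, or strictly on the cells the depleting antibody removes. It should rest on the interaction between LPS and depletion, meaning that the LPS effect differs between the two antibody groups. The result does not establish whether NK cells kill the T cells directly or act through antigen-presenting cells or cytokines, but the conclusion about frequency stands.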